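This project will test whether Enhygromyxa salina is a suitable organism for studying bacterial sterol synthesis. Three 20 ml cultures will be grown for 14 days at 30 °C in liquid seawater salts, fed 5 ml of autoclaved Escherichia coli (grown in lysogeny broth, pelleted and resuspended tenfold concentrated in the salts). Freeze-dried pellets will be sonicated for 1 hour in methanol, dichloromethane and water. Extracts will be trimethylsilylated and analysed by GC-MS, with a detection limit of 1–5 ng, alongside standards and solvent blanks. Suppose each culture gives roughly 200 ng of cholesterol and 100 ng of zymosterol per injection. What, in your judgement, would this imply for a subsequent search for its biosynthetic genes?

My first question is whether these sterols could have come in with the food, since solvent blanks would not reveal that. E. coli makes no sterols, but lysogeny broth contains yeast extract, a conceivable source of zymosterol, and casein digest, a conceivable source of cholesterol. Each feed represents 50 ml of broth, so I should consider whether the cells could carry some over.

Both ingredients are water-soluble preparations with little lipid, and most of the broth is discarded on pelleting. The signals are at least 20 to 40 times the detection limit, and if only part of each extract is injected, the cultures probably hold micrograms. Carryover would have to be substantial and oddly selective, because yeast material should bring mainly ergosterol, with zymosterol as a minor component. I think that is unlikely, although extracting an uninoculated flask of feed and salts would cheaply confirm it.

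I also wonder about cholesterol from handling, which is a common contaminant. However, it should appear erratically or in the blanks, and it would not explain zymosterol at half the cholesterol level in all three cultures. Zymosterol is a biosynthetic intermediate, and finding it beside cholesterol is what I would expect from an active pathway. Some myxobacteria are known to make sterols, so this is biologically reasonable.

Provided the spectra and retention times match the standards and the blanks are clean, I would conclude that E. salina very probably makes cholesterol itself and is a good subject for the gene search. I would begin with squalene monooxygenase and oxidosqualene cyclase, then look for CYP51, the C-14 reductase and C-4 demethylation enzymes. Cholesterol also implies steps beyond zymosterol, so I would seek a sterol isomerase, a C-5 desaturase, and C-7 and C-24 reductases. Missing eukaryotic homologues would not put me off, since bacteria can use unrelated enzymes, notably for C-4 demethylation, and I would test candidates by heterologous expression.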